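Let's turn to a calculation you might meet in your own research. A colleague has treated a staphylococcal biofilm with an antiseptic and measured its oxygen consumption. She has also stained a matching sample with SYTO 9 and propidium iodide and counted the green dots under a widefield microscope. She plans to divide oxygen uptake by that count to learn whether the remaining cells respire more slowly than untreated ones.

Her denominator comes from widefield dots, so nobody has seen whether those cells have anything inside. SYTO 9 stains the cell boundary as well as nucleic acids, and propidium iodide leaves that boundary stain in place. A wrecked cell, apparently drained of nucleic acids, can therefore stay green without ever turning red. Her count is an upper bound on survivors.

Now follow the arithmetic. Call the filled green cells without red I, and the hollow ones H. She has overcounted by a factor of 1+H/I. If half are hollow, perfectly normal cells seem to respire at half speed.

So she should examine treated, untreated and killed samples by structured illumination, channel by channel, treating rings and red interiors as damaged. She then multiplies each condition's green count by I/(I+H) before dividing, and plates samples before calling those cells survivors.

Red shells surrounding green interiors push the count the opposite way, and if they're widespread, her bound is lost. Remember, too, that the ring observations are qualitative and not every lab agrees. Look for them in your own cells first.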